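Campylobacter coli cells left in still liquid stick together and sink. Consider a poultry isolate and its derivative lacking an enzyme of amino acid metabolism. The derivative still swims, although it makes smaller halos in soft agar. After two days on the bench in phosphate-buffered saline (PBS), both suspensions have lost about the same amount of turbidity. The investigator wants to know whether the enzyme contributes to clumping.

Repeat the comparison in Mueller-Hinton (MH) broth containing 0.002% Tween-20, and read it at 24 hours. In the related C. jejuni, this medium can reveal a partial autoagglutination defect that both PBS and plain broth conceal. Waiting two days can also hide the defect, because slowly clumping cells catch up.

Prepare triplicate glass tubes holding 5 mL at an OD600 of 1.0, each with 10 µL of 1% Tween-20. Include an aflagellate control. Remove and measure the top 1 mL immediately, leave the tubes undisturbed at room temperature, and sample the top 1 mL again at 24 hours. Percent autoagglutination is 100 × (initial OD − later OD) / initial OD.

The recipe rests on evidence from one C. jejuni gene, so test its value in C. coli by running PBS and plain MH broth alongside it. If both strains clear within a day, read separate tubes earlier. Then fix the conditions, repeat with fresh cultures, and report all media tried. Confirm any defect by complementation and flagellar counts, since equal settling in one medium cannot establish that flagella are normal.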